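A pipetteful of fresh medium looks harmless. Use it to replace the old medium on Chlamydia-infected cells, though, and you partly suppress the histone marks that infection builds up, possibly by replenishing enzyme cofactors. Your solvent control has done some of your drug's work.

Now picture a volunteer watching a nature video, alone in low light. She is the control in an experiment on inducing detachment, but the video makes people feel detached too, possibly through immersion. Both comparison groups have travelled partway towards the treated group.

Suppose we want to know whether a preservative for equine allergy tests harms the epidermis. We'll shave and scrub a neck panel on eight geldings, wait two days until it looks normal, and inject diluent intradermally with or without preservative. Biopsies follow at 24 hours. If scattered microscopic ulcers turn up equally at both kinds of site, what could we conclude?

Ask what our control has been through. If its handling can produce the outcome, the difference we measure may be too small. Razor and antiseptic are our medium change, and they could lead us to acquit a damaging preservative.

Shaving and scrubbing can indeed leave horse skin ulcerated and inflamed under the microscope days later, however healed it looks. So that result would leave safety unresolved. Sample untouched skin and prepared, uninjected skin to locate the source. Then try gentle clipping, shaving only just before biopsy. That remedy is unproven, so confirm intact controls before clearing the preservative.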